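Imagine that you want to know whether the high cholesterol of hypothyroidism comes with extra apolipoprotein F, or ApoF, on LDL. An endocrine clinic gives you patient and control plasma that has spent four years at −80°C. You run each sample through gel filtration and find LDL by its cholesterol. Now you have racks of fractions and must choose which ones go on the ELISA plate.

Assay everything from before LDL until past albumin. Over years in the freezer, most of LDL's ApoF comes off and elutes near 96 kDa, so the LDL tubes alone would make both groups look nearly empty. Total concentration times volume for each peak, then add the 96 kDa peak to the LDL peak. Leave out the HDL-associated peak at 470 kDa, which appears stable. Your sum estimates what LDL originally carried. The evidence for this is still thin, so check that fresh plasma lacks the 96 kDa peak.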